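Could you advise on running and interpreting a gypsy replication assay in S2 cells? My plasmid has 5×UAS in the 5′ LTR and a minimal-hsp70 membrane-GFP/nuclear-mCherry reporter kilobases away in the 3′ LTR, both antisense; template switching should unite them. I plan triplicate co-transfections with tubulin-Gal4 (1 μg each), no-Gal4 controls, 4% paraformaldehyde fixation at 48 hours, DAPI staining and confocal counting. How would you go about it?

The reporter should stay dark until reverse transcription copies both LTR modifications into one LTR, placing UAS beside the minimal promoter. Your no-Gal4 wells measure promoter leak and autofluorescence.

Could Gal4 light up the plasmid without replication? Activation from a bare UAS array generally falls off steeply with distance, so across kilobases I would expect weak expression at most. Recombination between the LTRs could unite the parts, but the crossover must fall in the short shared stretch between the two insertion positions. Both routes should be minor sources of bright cells. A primer-binding-site mutant with Gal4, the usual negative control for reverse transcription, measures them together.

Transfect in triplicate as planned, using empty vector to equalise DNA in the no-Gal4 wells. Include a parallel well with an ordinary UAS reporter and Gal4 to estimate transfection efficiency. At 48 hours, settle the cells on concanavalin A-coated coverslips, fix for 10–15 minutes and stain with DAPI. Image random fields at identical settings and count blind, aiming for roughly a thousand cells per replicate. Require both a red nucleus and a green membrane, and treat each transfection as one replicate.

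Expect a small minority of clearly double-labelled cells with the intact element plus Gal4, and few or none in the controls. Read that excess as the fraction of cells in which gypsy has completed reverse transcription, including both integrated and unintegrated copies.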